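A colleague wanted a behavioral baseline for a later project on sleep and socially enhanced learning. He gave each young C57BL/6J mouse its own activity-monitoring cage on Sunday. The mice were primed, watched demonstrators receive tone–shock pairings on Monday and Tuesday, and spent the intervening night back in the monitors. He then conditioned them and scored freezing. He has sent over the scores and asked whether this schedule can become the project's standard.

The schedule needs revising because the monitors isolate the observers. In this strain, living alone from a day before observation weakens subsequent fear acquisition, so his baseline may already be depressed. He should record home activity by a method that leaves familiar groups intact, including overnight between sessions. Separation should last only for procedures and the roughly 15-minute hold before conditioning. Evidence for this effect is sparse, and his scores alone cannot reveal its size. Measuring it would require grouped and isolated mice, each with observation and tone-only conditions.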